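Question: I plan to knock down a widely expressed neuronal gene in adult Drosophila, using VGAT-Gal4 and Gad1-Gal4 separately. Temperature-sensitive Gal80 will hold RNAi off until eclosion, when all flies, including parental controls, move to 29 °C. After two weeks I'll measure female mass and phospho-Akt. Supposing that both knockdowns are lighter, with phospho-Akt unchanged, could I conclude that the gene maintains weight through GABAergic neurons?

Best answer: Warmth can alter weight, but your controls get the same shift.

The weaker link is that cell identity rests on labels you haven't verified at this age. Labels often extend to other cell types, whose effects get booked to the advertised one. Sorting heart-lining cells on two endothelial markers, for example, also collects blood-vessel cells, making vessel genes look like heart-lining genes. Your two drivers could similarly exaggerate the GABAergic contribution.

In larvae, the common lines mark different populations, each only partly GABA-positive. VGAT-Gal4 also marks the growth-regulating insulin-producing cells (IPCs), which Gad1-Gal4 misses, so agreement can come from separate neurons. Normal insulin readouts don't exclude IPCs there.

For adults this is a suspicion, so stain reporter crosses for GABA and Ilp2 at your experimental ages. Test Ilp2-Gal4 knockdown on the same schedule. Wherever a broad driver labels IPCs, subtract them with Ilp2-LexA and LexAop-Gal80, confirm reporter loss, and see whether mass recovers. Meanwhile, claim only a requirement in cells expressing each driver.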